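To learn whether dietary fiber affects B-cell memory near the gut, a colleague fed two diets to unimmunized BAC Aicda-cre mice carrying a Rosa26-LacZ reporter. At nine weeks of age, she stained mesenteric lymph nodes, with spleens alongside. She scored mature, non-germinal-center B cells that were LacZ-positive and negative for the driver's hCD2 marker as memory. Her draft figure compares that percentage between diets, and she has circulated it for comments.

Use each animal's splenic T2 cells to measure preexisting label, and require a second sign of memory before comparing diets. Divide the LacZ-positive fraction of T2 cells by that of mature non-germinal-center B cells in the node. The result roughly estimates how much node labeling comes from development, provided labeling is steady and marked cells survive and recirculate normally. A result approaching one means that development could explain nearly all of it.

The draft overlooks that Cre can act while B cells are still developing. Those cells later reach lymph nodes as mature, hCD2-negative naive cells with permanent LacZ expression. They pass her maturity gate and could swamp a real dietary effect.

Within the labeled gate, she should count IgM⁻IgD⁻ cells, ideally verified as IgA⁺ or IgG⁺. She can separately count IgM⁺ cells expressing CD73, CD80 or PD-L2. Missing some true memory is an acceptable cost that belongs in the legend.

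The evidence comes mainly from spleen and is inconsistent across laboratories, so she should check the ratio under both diets.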